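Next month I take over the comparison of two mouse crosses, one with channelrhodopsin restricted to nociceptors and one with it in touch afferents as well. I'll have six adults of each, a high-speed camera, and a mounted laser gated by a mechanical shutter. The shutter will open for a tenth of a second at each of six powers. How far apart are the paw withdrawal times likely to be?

A shutter is either open or closed, so the whole series explores just one kind of onset. A step tends to lock the responding cells together in time. If two systems differ in how their parts interact during gradual recruitment, a step could make them seem alike.

The interaction here might be touch afferents suppressing nociceptive transmission, which is only a hypothesis. I should expect considerable overlap between the crosses, and I mustn't read that as evidence that the extra afferents hardly matter.

Lines that look close under pulses can be far apart under ramps, so I need analog control of the laser to test both. I'll program a straight rise over 15 s, cut off at withdrawal, and pilot a shared maximum that gets the faster cross responding in roughly 1–2 s. Each mouse gets seven or more ramps, balanced in order with pulses and separated by at least two minutes. I suspect that the broader cross will be later and less repeatable, so I'll compare per-mouse medians and coefficients of variation, keeping nonresponses as censored values so that the slow tail survives.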